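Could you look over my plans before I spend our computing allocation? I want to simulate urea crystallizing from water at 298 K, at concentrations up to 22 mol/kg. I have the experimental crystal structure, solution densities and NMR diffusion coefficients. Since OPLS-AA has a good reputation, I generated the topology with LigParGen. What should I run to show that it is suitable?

Make tabulated OPLS-AA your leading candidate, and test your topology against it in crystal dynamics. LigParGen recalculates charges, so its output does not inherit the parent's reputation. For urea they are much stronger, apparently enough to produce a dense amorphous solid where you might expect, at worst, another polymorph. Minimized lattice lengths and cohesive energy may still look fine.

1. Compare the oxygen, nitrogen and hydrogen charges in both topologies.
2. Give each at least 10 ns at 298 K and 1 bar, using about 5 × 5 × 5 cells and independent axis scaling.
3. Reject any model that loses order or whose equivalent axes stay split. Tolerate modest overpacking.
4. For ordered crystals only, subtract the isolated molecule's mean potential energy from the crystal's per-molecule value, and compare the magnitude with the sublimation enthalpy.
5. Look for trapping with warmer runs and a second polymorph.
6. Keeping one water model, check densities, diffusion and radial distribution functions across your concentration range.

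This advice rests on short simulations, so let your own control decide.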